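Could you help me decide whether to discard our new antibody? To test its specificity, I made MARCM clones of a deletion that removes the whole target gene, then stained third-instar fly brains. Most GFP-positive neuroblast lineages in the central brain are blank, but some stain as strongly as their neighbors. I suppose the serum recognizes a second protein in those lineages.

Keep the serum until you have genotyped those lineages. Central brain neuroblasts can heritably switch off tub-GAL80 without recombining, so their progeny turn green while retaining your gene.

Repeat the test with a GAL4-independent marker distal to the FRT on the GAL80 arm. With the antibody channel hidden, identify clones that have lost this marker, and judge specificity in those alone. Report how many kept it. Also count clones per lobe in siblings given no heat shock to measure background. If only marker-retaining clones stain, the antibody is behaving correctly.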